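Two tryptophans in the protein TDP43 help it splice RNA, quite apart from its ability to form droplets. Replace all the aromatic residues in its disordered segments and both activities suffer, so droplets seem necessary for splicing. Change only the phenylalanines and droplets vanish while splicing largely survives.

My other reading concerns AMPK, an energy-sensing enzyme. When it is made in bacteria, swapping one cysteine also abolishes self-phosphorylation at a site supporting drug binding, for reasons still untested. A functional mutant can look unresponsive. Both edits carry a hidden second loss that distorts the interpretation.

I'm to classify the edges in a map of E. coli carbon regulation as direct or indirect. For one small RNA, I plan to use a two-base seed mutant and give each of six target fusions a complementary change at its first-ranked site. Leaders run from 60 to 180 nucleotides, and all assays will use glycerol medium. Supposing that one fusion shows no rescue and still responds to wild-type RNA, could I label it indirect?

I couldn't yet. My seed mutation is the broad edit, and its hidden loss could be pairing at a lower-ranked site. That duplex would remain broken with mutant RNA, while remaining available to wild-type RNA. Both observations could therefore come from a direct target, and I'd be inventing an intermediate regulator. Narrowing the edit, as with TDP43, won't separate contacts made by identical bases.

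Since one seed can pair twice with a message, I'll mark that result inconclusive. I'll mask the first site and search the leader and early coding region against the 10–15 bases around my mutation, keeping weak and wobble matches. Then I'll compensate candidates singly and together, and test each reporter with empty vector and both RNAs. If the combined reporter switches its preference to the mutant RNA, I'll label the edge direct.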